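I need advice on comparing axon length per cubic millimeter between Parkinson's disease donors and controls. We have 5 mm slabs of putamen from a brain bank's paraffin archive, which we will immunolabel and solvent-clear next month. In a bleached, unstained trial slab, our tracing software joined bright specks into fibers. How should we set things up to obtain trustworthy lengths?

Such specks arise as aging cells accumulate lipofuscin, which often survives peroxide. Reliable tracing requires quenching it before immunolabeling, since copper applied afterward can dim real axons and shorten your totals.

Give bleached, washed slabs three hours of 10 mM copper sulfate in 50 mM ammonium acetate (pH 5), protected from light. Wash in PBS twice for an hour, then overnight, and stain. The effect outlasts weeks of processing.

Not every lab finds the same benefit. Before fixing tracing thresholds, compare background and background-subtracted axon brightness in identically imaged pretreated, untreated, and no-primary pieces.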